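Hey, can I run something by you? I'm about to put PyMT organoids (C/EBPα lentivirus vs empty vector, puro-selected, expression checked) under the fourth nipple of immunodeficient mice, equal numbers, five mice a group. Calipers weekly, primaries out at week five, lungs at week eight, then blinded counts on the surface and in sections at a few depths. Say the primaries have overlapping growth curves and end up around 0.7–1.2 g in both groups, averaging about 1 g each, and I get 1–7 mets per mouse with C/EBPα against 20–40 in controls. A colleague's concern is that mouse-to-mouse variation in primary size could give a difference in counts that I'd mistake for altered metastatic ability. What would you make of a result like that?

Bigger primaries can shed more cells, so size would matter if the controls carried much more tumor, or carried it for longer. In your scenario they don't. The growth curves overlap, both groups average about 1 g, and every primary comes out at week five, so the opportunity to seed the lungs is much the same.

The scale is wrong for that explanation too. Your largest tumor is only about 1.7 times your smallest, and that spread occurs within both groups, while the counts differ roughly sevenfold, judging from the middle of each range. Even a control with a 0.7 g primary has at least 20 mets, whereas a C/EBPα mouse with a 1.2 g primary has at most seven. Complete separation with five mice a group gives a two-sided Mann–Whitney p of about 0.008, and blinded counts at several depths make the numbers credible.

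I'd conclude that C/EBPα substantially reduces lung metastasis in this model, and that variation in primary size doesn't account for it.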